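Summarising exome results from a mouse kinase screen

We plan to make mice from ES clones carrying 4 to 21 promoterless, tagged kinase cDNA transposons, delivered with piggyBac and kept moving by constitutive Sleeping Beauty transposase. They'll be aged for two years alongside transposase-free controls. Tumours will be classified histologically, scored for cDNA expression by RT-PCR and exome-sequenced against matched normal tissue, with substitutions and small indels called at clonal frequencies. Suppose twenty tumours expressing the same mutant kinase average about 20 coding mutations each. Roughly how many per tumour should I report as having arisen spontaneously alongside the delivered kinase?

Report about 20 per tumour. Essentially all of the called coding mutations should have arisen spontaneously.

The delivered kinase is an inherited transgene, so it is present in the matched normal tissue and should not contribute to the somatic count. Transposon insertions are also far larger than the substitutions and small indels you are calling.

The system could add to the count through Sleeping Beauty excision, which usually leaves a footprint of about five base pairs. To be counted, however, a footprint must come from a transposon that landed in coding sequence and then left, in the lineage of the cell that founded the tumour or its dominant clone. Later hops in scattered tumour cells fall below your clonal threshold.

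Coding sequence makes up roughly 1 to 2% of the genome, and it is relatively poor in the TA sites that Sleeping Beauty needs, so on the order of one hop in a hundred would leave a coding footprint. You start with only 4 to 21 copies, and that pool shrinks because excised transposons do not always reinsert. As a rough estimate, five hops per copy would give 20 to 100 excisions, or about 0.2 to 1 coding footprint per tumour. Accounting for even a quarter of your total would take around 500 excisions in one lineage, which is implausible with so few copies. The original piggyBac delivery adds almost nothing, as it normally excises cleanly and its events are shared with normal tissue.

Any occasional footprint will be recognisable in your existing calls as a short, characteristic insertion at a TA site. You can describe the tumours as expressing the delivered kinase and carrying an average of about 20 spontaneous coding mutations, most of which are likely to be passengers.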